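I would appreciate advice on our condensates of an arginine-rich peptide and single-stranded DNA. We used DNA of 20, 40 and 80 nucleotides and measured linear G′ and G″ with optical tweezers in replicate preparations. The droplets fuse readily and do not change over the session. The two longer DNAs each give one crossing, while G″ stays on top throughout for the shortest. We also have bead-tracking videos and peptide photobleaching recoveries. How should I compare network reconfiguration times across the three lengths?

Fit the full spectra to two Maxwell modes and compare the slower time. The fast mode is attributed to conformational motion and the slow one to network reconfiguration. Once the fast mode has more than about a quarter of the slow mode's viscosity, the inverse crossover lies closer to the fast time. It can be severalfold to over tenfold too short, and it may represent different modes for different DNA lengths.

1. Convert frequencies to rad/s using ω = 2πf.

2. For each length, fit G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²] at once, summing over i = 0 and 1. Share the viscosities ηᵢ and times τᵢ between the curves, keep them nonnegative, and impose τ₀ < τ₁. Use logarithmic residuals and try several initial values. Your shortest DNA needs no crossing for this.

3. Test simpler models using residuals and an information criterion. If τ₀ cannot be distinguished from zero, fix it there, leaving η₀ω in G″. Keep just one mode if that is enough.

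4. Bootstrap your preparations and verify that 1/τ₁ falls inside the measured window. Errors on τ₁ can approach 50%, so collect lower frequencies if it is loosely constrained.

5. Check η₀ + η₁ against low-frequency G″/ω and, approximately, the viscosity from your videos. Added salt should also shorten τ₁. Disagreement with photobleaching alone does not invalidate the fit, because binding may limit peptide recovery. Comparing recovery with bead tracking under matched conditions will show whether it reflects viscosity here.

6. Order the lengths by τ₁, claiming no difference that lies within uncertainty, and include τ₀ and η₀/η₁. Label any inverse crossover as a crossover time, which is a lower bound on τ₁ in this model.

When you write this up, say that the modes' molecular meanings are inferred. If a spectrum proves broad or follows a power law, that sample may have no single reconfiguration time.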